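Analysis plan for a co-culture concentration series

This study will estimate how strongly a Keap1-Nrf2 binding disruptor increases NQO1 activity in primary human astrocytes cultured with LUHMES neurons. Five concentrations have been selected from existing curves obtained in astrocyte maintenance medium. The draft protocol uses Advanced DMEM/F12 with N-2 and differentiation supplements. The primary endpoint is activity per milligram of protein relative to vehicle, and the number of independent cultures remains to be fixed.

A fold change can reveal only the response that vehicle-treated cells have left to give. Advanced DMEM/F12-based medium can use up that range by activating astrocytic Nrf2, leaving ratios near 1 regardless of sample size. Medium selection will therefore precede the power calculation.

Astrocytes alone, at the study's density and timing, will receive vehicle or 40 µM dimethyl fumarate for about 30 hours in maintenance medium, the draft medium and Neurobasal/B-27. Using readings within the linear range, we will report B, vehicle activity relative to maintenance vehicle, and F, treated activity relative to same-medium vehicle.

High B with F near 1 will be treated as probable saturation, with Nrf2 dependence checked using targeting and non-targeting siRNA. Our first remedy will be a different base, starting with Neurobasal/B-27, because the elevation persists without cAMP or GDNF.

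An acceptable medium must keep B near 1 and retain induction. Since support for the alternative is sparse and confined to monocultures, we will confirm neuronal differentiation and co-culture induction. That effect and its variance will determine sample size.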